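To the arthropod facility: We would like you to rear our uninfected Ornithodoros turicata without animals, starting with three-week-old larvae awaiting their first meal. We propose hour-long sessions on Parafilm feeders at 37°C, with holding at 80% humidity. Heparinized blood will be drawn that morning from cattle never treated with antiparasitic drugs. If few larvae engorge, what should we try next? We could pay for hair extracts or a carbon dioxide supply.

Stale or drug-tainted blood would be most people's first suspect, but a same-day draw from untreated cattle removes that concern.

We notice that both of your fallbacks keep the smallest stage on the far side of a film from its meal. Attractants make an animal more willing to feed, but do little if it is physically unable to. Should your larvae have trouble attaching to Parafilm, you could work through every stimulant, use up the cohort, and wrongly decide that only a live host will do.

Our next step would be to remove the film. Larvae of O. tholozani feed poorly on membranes, probably owing to their size, but will engorge while lying in blood overnight, and most survive it. We cannot assume that your species shares either trait, so we would keep the membranes if they work, and otherwise risk only a few tubes at first.

While the unfed larvae are still 14–32 days past hatching, we would place five in each 1.5 mL conical tube with 100 µL of your blood, and leave them in a 35°C water bath overnight. We would log the hours, since the best duration is unknown. After three washes in phosphate-buffered saline and drying on tissue, each engorged larva would get its own ventilated tube. We would count deaths and engorgement, and expand only once nymphs emerge.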